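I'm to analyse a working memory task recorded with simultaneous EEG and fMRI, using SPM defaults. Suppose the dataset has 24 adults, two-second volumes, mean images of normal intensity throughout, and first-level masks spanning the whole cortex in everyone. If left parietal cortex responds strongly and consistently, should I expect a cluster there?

There's a cutoff ahead of my statistics, and cutoffs can throw away real cases that come in low. Screening engineered cells for extra CRY1 protein does that, since working clones can contain less than their parents.

My equivalent would be cortex darkened by EEG equipment, probably its cables, then dropped by SPM's mask and mistaken for inactive tissue. But that needs voxels to fall below the intensity cutoff. These images are undimmed, and since every individual mask spans the cortex, their intersection does too.

So yes, I expect the cluster, given adequate power. I'll keep default masking, skip intensity correction and fit the group model. A blank there would be an ordinary nonsignificant result from tissue that was actually tested.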